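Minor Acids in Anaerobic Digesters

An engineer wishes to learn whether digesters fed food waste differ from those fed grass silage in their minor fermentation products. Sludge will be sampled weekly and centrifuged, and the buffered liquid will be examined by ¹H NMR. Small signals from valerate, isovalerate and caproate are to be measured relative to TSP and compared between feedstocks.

Begin by overlaying spectra from both feedstocks at equal scale and inspecting 1–5 ppm. In unfiltered fecal water from rats and chickens, this region contains a variable broad background, which routine integration adds to metabolite areas. Digester liquid may behave similarly, in which case a change in background could be mistaken for a change in minor acids. Usual integration is appropriate if all baselines run flat at zero and TSP is sharp.

If either condition fails, divide several samples and ultrafilter one portion of each. Remove glycerol from 3 kDa filters with ten 5-minute spins of 500 μL of water at 14,000 × g, then centrifuge 350 μL of sample at that force for 30 minutes at 4 °C. Membranes can retain metabolites, so absolute work also requires a recovery spike added before this step.

Measure both portions and filtered buffer under identical conditions. Distortion in the filtrates or buffer calls first for attention to phasing, water suppression and filters. Where background or broadened TSP is confined to unfiltered portions, adopt filtration for the entire series.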